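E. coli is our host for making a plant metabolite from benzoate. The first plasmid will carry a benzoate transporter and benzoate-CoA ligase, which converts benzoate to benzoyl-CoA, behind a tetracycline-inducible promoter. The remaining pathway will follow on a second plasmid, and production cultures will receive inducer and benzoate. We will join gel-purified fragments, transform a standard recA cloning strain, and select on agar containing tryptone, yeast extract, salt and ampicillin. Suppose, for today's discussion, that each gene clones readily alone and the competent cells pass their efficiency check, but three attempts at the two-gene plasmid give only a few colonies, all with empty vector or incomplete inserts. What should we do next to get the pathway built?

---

The competent cells work and each gene clones alone, so neither poor transformation nor a severely toxic single protein explains the failure well. Joining an extra fragment lowers assembly efficiency, and that remains possible, but three rounds yielding only empty or incomplete plasmids also fit selection against the complete one. Rearrangement is less likely in a recA host, with no long repeats indicated.

Together, the genes do something that neither does as well alone. The transporter brings in benzoate, and the ligase traps it as benzoyl-CoA, for which E. coli has no dedicated degradation route. With the downstream enzymes absent, each trapped molecule ties up coenzyme A needed for central metabolism. Withholding inducer gives incomplete protection, because tetracycline promoters can leak and a little enzyme turns over many times.

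That mechanism needs substrate, and no benzoate is added during cloning. However, yeast extract and tryptone are undefined and can carry traces of benzoate or related aromatic acids. The cellular CoA pool is of the order of millimolar, or about a million molecules per cell. Even one micromolar substrate supplies that many molecules in under two picoliters of medium. Traces in the plate could therefore arrest a correct transformant before it forms a colony, while cells with incomplete plasmids survive. This seems the most likely explanation, although the medium's benzoate content is unmeasured. Changing the assembly method would leave that risk in place, whereas removing the substrate should relieve it.

The next step is to repeat the assembly, then recover, select and propagate the transformants in defined glucose minimal medium, with only the pure supplements the strain requires and ampicillin after recovery. Colonies may take two or three days. Plate part of the same transformation on the original agar, since intact clones appearing only on minimal plates would implicate the medium. Keep the verified clone away from rich medium, inducer and benzoate until the second plasmid is present to consume benzoyl-CoA.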